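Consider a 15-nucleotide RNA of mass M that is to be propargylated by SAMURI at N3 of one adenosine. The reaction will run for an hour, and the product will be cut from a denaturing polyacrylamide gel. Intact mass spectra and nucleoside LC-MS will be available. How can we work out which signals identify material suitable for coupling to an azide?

The natural first calculation adds one propargyl group and removes one hydrogen, giving M + 38. That is correct for the fresh reaction. A spectrum, however, reports the molecule as it is when measured, and after gel purification this product weighs M + 28.

A likely route, deduced from mass and reactivity, accounts for the difference. Ring opening by water adds 18, giving M + 56. Replacing the resulting formyl group with hydrogen removes 28:

M + 38 + 18 − 28 = M + 28.

The arithmetic cannot tell us whether the workup or elapsed time is responsible, and that remains unresolved.

Three instructions follow. Since the mass depends on the stage, measure both crude and purified material against unmodified RNA. Since the modified nucleoside carries the same loss of about 10 Da, search purified digests at m/z 296.13 instead of 306.12. Finally, since mass alone cannot demonstrate an alkyne, test a portion with biotin azide. The lighter product does still click, so when its band shifts relative to unclicked product, accept it for coupling.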